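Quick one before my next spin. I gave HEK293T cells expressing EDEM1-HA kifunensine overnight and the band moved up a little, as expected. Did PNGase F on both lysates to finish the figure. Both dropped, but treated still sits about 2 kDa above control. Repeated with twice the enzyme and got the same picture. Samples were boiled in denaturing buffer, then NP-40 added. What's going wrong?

Probably nothing is wrong with the digest. High-mannose glycans are good PNGase F substrates, you denatured properly, and doubling the enzyme changed nothing, so the remaining 2 kDa is unlikely to be N-glycan. Long kifunensine treatment can shift overexpressed EDEM1 in other ways. I'd consider these explanations, in order:

- My best bet, though unproven, is a retained signal sequence. EDEM1's is cleaved slowly, giving soluble and membrane-anchored forms, and kifunensine could change which accumulates by delaying cleavage or slowing ER-associated degradation. It would add roughly 2 to 4 kDa, much like retained mannose, so size can't tell them apart. Extract membranes with 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, spin at 100,000 × g for an hour, then neutralize and digest both fractions. The uncleaved form should favor the pellet. Aggregates also pellet, so check separately that it dissolves in 1% Triton X-100.
- The protein may have gained another modification, such as O-mannose, during a longer stay in the ER. Suspect this if the heavier form is released by carbonate. Mass spectrometry on an HA pulldown would be the fallback, and could also confirm an uncleaved N-terminus.
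- The lanes may be running differently because of salt, detergent or loading. Match the buffers and load similar HA signals, since a heavier band can look shifted.

The quickest check is one long 7.5% gel with the two PNGase F digests, a 1:1 mix of them, and Endo H digests of both lysates. A doublet in the mixed lane means two real species, while one sharp band points to a lane effect. If Endo H leaves the same gap, residual N-glycan is very unlikely. If it closes the gap, repeat with fresh PNGase F and 1% final NP-40 overnight at 37 °C.

Take a longer exposure of your existing blot too. A faint upper band in the digested control would suggest that kifunensine enriches a form that was already there.

For the figure, show both conditions with and without PNGase F on one gel, describe the residual shift as PNGase F-resistant, and present signal retention as a hypothesis. Retained mannose may still contribute, by roughly the gap in kDa before digestion minus the gap afterward.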